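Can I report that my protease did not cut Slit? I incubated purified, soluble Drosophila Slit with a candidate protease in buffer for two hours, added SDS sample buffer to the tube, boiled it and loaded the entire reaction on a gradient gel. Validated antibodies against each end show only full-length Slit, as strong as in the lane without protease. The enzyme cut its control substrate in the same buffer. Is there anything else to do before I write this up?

Yes, you can report no detectable cleavage under those conditions.

An absent C-terminal band is hard to interpret when the sample is a cleared tissue lysate, because a fragment may have left with the medium or stayed in the discarded pellet. With fly embryos, some labs see this piece readily at about 80 kDa without collagenase, while others rarely see it until digestion brings it out at about 40 kDa. Nobody knows why. For such samples, you would check both sizes and the N-terminal fragment, examine the medium and pellet, and test for matrix retention with and without collagenase.

You, however, started with purified protein and loaded the whole boiled reaction. There was no matrix to hold a fragment, and no fraction was thrown away. The undiminished full-length band and the lack of an N-terminal product support the ordinary reading, so collagenase would add nothing.

Confirm that your image covers both size ranges, show the control substrate alongside it, and write: "No cleavage of purified Slit was detected after two hours with the protease."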